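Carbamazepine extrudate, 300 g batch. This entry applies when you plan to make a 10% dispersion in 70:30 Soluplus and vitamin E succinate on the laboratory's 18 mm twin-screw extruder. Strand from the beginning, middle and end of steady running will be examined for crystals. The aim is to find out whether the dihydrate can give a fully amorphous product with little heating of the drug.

The crystal content of these strands depends on how the drug meets the polymer. Dihydrate kneaded hard into an existing melt is amorphous after about a minute at 60 °C, while form III leaves traces even at 140 °C. Bench experience is that a common feed cancels the difference. The procedure below works, though it has not been set against preblending under matched conditions.

1. Slurry the drug in water for 48 hours to form the dihydrate. Filter, dry at 0 °C and 2500 mTorr for 6 hours, and hold at room temperature and 56% relative humidity to preserve the hydrate.
2. Allow 189 g of Soluplus, 81 g of vitamin E succinate and 34.6 g of dihydrate, plus extra for start-up. This supplies 30 g of drug once its water is discounted.
3. Keep the drug in its own feeder, and melt the excipients at 140 °C across two kneading elements. This is the essential step, because the polymer must be flowing when the drug arrives.
4. Use a screw with a 90° kneading element directly after the drug port, adjoining a large-pitch conveying element. Weaker mixing leaves small crystals behind.
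5. Hold the port, downstream barrel and die at 60 °C to spare the drug heat. Watch the torque, which will be about seven times that at 140 °C. If it nears the limit, test warmer settings.
6. Run at 200 rpm with a combined feed of 6 g/min, since speed and throughput govern mixing and residence time.
7. View each sample between crossed polarizers, which reveal crystals too sparse for diffraction. Measure degradation, water, dissolution and storage stability separately, because microscopy does not establish them.
8. Do not raise the loading to save polymer. At 25% with milder mixing, crystals persist even at 140 °C.

If a batch made from premixed dihydrate fails, remake it by these steps before rejecting the material.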